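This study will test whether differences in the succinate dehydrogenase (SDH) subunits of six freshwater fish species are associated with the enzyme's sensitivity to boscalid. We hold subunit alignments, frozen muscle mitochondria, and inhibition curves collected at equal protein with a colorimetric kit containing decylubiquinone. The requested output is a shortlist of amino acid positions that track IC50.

Before testing associations, we will remeasure potency, because the kit's quinone competes with boscalid and could distort the species ranking. Preparations will be matched for uninhibited SDH activity, which affects IC50. We will then titrate boscalid against succinate:cytochrome c reductase without added quinone, fitting malonate-corrected rates at 550 nm.

Parallel titrations will substitute 20 mM glycerol-3-phosphate, which reaches complex III through endogenous quinone without involving SDH. Only species with a much higher IC50 on this substrate will enter the association analysis, since the others may reflect complex III inhibition.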